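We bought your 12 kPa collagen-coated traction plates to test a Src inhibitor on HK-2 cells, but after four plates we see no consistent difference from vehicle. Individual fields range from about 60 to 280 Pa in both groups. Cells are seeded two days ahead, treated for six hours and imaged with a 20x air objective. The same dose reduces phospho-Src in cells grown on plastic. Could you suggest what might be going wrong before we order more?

Most likely, variation between fields is hiding the effect. Before ordering more, image the same marked fields before treatment and at 0.5, 2 and 6 hours, then compare changes from baseline against vehicle. This also catches a transient response. Include wells given 10 µM Y-27632, which should lower traction within an hour.

- If Y-27632 does nothing, suspect the measurement. Check focus, drift and the cell-free reference, and try 40x if displacements approach the noise.
- If only Y-27632 works, check phospho-Src in cells on the gels, where signalling can differ from plastic. If it persists, try a dose series.
- If phospho-Src falls but paired traction doesn't, Src may contribute little under these conditions.

Check whether coverage or density explains the spread in your existing images. Control traction can fall steeply as a sheet closes while treated cells stay flat, so pooling fields can cancel opposite effects. That is uncertain for Src inhibition, so compare drug with vehicle separately at about 80% coverage and full closure.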